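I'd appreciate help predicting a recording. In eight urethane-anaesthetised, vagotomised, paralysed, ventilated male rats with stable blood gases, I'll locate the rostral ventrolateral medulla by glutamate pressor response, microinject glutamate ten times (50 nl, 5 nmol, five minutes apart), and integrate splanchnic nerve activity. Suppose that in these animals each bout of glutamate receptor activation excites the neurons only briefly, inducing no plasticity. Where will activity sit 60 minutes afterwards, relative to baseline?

Glutamate injected into the rostral ventrolateral medulla excites the bulbospinal neurons that drive sympathetic preganglionic cells. Splanchnic activity and arterial pressure rise within seconds, then recover over roughly a minute or a few as uptake and diffusion clear the glutamate. Five minutes between injections allows each response to subside, and without plasticity there is nothing to build up across the series.

Could the pipette and repeated fluid delivery leave a lasting rise of their own? That would require injury to keep a good share of these neurons firing faster for an hour. Each 50 nl is a standard microinjection volume, and the total of 0.5 µl arrives over 45 minutes, with time to disperse between doses. Mechanical effects from a fine pipette are generally small and brief, and substantial damage here would tend to reduce sympathetic drive, since these neurons supply much of the resting tone. A sustained rise from the injections alone is therefore unlikely. Your stable blood gases also keep chemoreceptor drive steady.

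Expect ten short bursts of splanchnic activity, each with a pressor response and each followed by recovery. At 60 minutes after the last injection, integrated activity should sit at about its original baseline, with individual rats scattered a little above and below and a mean change near zero across the eight.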